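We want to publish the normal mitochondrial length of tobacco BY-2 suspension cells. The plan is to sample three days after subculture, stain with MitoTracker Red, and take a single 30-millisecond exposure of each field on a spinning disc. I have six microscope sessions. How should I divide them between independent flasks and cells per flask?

Motion blur would be most people's concern, but your exposures are short enough to make it minor.

Before allocating anything, notice that every flask gets the same live treatment. Replication averages out differences between samples but preserves whatever the procedure does to them all. In mice with degenerating retinas, for example, urethane anaesthesia slows the retinal rhythm by an unknown mechanism, and recording more mice only pins down the wrong frequency.

Your counterpart is the stain. In Arabidopsis, MitoTracker Red can make mitochondria appear larger and longer than protein markers do, with the cause unsettled. For BY-2 that is only a suspicion, but you could publish a very precise overestimate.

Obtain a line with a matrix fluorescent protein, and spend two sessions splitting flasks into stained and mock-stained halves. Match solvent, rinses and timing, and measure both in the reporter channel. Longer mitochondria in the stained halves would implicate staining. Use the remaining sessions for your baseline in unstained reporter cells, favouring more flasks over more cells and taking one median per flask.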